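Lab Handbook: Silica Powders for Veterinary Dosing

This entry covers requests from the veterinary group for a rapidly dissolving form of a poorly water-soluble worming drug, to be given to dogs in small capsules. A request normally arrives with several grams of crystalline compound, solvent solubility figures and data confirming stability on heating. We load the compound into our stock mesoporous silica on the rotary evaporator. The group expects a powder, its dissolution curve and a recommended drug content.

1. Select a solvent in which the compound is freely soluble, because it must remain dissolved to reach the pores. If stability at that solvent's boiling point is doubtful, use a lower-boiling one or the highest tolerated temperature.

2. Dissolve 2.4 g in 100 mL and add 5.6 g of silica. This gives a provisional loading of 30%.

3. Leave the pump off, vent the system and evaporate at the atmospheric boiling point, turning at about 50 rpm. This step matters most. The habitual 40 °C under vacuum can leave crystals and slow release, probably because the drug comes out of cool solution before being adsorbed. A hot bath cannot compensate while vacuum keeps the boiling point low.

4. Wait until no liquid is visible, up to about 30 minutes, then hold below 10 mbar for 30 minutes to remove retained solvent. Assay what remains, as the ideal drying temperature is unknown.

5. Prepare a matching batch at 40 °C under vacuum. The hot procedure is supported only for fenofibrate on a single silica at small scale, so a wormer needs its own check.

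6. Run calorimetry and X-ray diffraction before and after storage. A normal melting peak points to crystals outside the pores, and a depressed one to crystals within them. Diffraction may expose traces when neither appears.

7. Record non-sink dissolution for two hours, long enough to look for precipitation. Do this even if both powders appear amorphous, since their release may still differ.

8. Square the difference in percent released at each time point and average the squares to obtain D. Compute f2 = 50 log10[100/√(1 + D)]. A result under 50 indicates different profiles, in which case favour the faster process.

9. Set the drug content last, lowering it if crystals or slow release persist. Lowering it before raising the temperature may make the capsules needlessly bulky.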